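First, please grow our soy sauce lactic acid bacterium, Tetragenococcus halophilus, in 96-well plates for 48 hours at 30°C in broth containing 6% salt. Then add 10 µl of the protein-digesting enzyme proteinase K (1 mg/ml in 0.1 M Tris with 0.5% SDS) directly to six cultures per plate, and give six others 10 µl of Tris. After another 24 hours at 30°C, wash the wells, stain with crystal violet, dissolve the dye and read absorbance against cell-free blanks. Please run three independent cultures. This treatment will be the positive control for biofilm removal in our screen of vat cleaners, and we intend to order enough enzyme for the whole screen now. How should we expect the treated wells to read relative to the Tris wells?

Proteinase K often strips biofilms held together by protein, so my first expectation is a lower reading. Here, however, it goes straight into spent, salty broth. Assuming about 200 µl per well, the final mixture contains roughly 50 µg/ml enzyme, 5 mM Tris and 0.024% SDS. That is a usual enzyme dose, and proteinase K tolerates both salt and SDS. So little Tris may not neutralise two days of lactic acid production, which could slow digestion, though 24 hours allows some compensation.

The SDS concerns me more, because the comparison wells receive none. Six percent salt is about one molar sodium, which raises the temperature needed to keep dodecyl sulfate dissolved to around the incubation temperature. Any potassium in the broth lowers its solubility further. Acidification also makes proteins and peptides more positively charged, encouraging insoluble complexes with the negatively charged detergent. The addition could therefore deposit material on the plastic and cells, and crystal violet, being positively charged, would bind to it.

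Would there be enough to matter? Each treated well receives 50 µg of SDS, or about 170 nanomoles. Only about four nanomoles of crystal violet in 200 µl give an absorbance near one. Washing may remove most of a deposit, but a few percent remaining could rival the biofilm signal. Ordinary cell-free blanks would not correct for this, because they lack the combination of detergent and acidified culture fluid.

My forecast is that the treated wells are at real risk of reading as high as the Tris wells, or higher, even if some matrix is digested. I am only moderately sure of the direction, but sure enough of the weakness to hold off on the bulk order. First run one pilot plate in which the broth is removed, the wells are gently rinsed, and proteinase K is applied in SDS-free buffer, against identically handled wells given that buffer alone. Buy the full supply once that treatment clearly lowers the staining.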